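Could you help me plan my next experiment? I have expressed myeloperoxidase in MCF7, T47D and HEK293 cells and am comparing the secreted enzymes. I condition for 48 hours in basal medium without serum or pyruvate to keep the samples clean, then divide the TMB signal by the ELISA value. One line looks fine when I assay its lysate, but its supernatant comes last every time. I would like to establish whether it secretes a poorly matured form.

Normalizing supernatant activity to antigen is the standard move, but it counts enzyme destroyed after secretion as badly made enzyme. Cultures produce hydrogen peroxide, which kills myeloperoxidase for good while your ELISA still sees it. The loss varies by line, and your stripped-down medium probably aggravates it.

Before studying maturation, grow fresh cultures with catalase present from the start. Your stored supernatants cannot be rescued. Return to complete medium, keep it dark, and replace it daily, catalase included. Try doses around 0.5 µM, since the optimum is unsettled, and pick one on the plateau for all three lines. Run unprotected flasks too, plus untransfected cells with catalase.

Supplement each harvest with 50 nM catalase and 1 mM PMSF, spin, and store at −80°C. Bind the enzyme to wells coated with 2 µg/mL polyclonal antibody, then wash, because catalase and serum disrupt the TMB reaction. Develop for 30–45 minutes, using other wells for ELISA and one purified standard for both.

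If your weak line catches up, peroxide explains the gap. If it still lags at saturating catalase, pursue maturation.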